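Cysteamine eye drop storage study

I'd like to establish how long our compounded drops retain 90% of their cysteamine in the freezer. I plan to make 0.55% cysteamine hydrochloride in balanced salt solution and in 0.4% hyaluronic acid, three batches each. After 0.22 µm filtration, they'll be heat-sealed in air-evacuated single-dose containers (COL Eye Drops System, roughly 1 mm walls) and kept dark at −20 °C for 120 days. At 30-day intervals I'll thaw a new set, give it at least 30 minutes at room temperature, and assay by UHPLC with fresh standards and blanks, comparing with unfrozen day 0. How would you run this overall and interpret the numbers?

Run it as planned, expressing each result as a percentage of its own batch's day 0 concentration. For each vehicle, fit concentration against time and find where the lower one-sided 95% confidence limit reaches 90%, which is 4.95 mg/mL if you start at 5.5 mg/mL. Use the worst batch if they differ. If the limit stays above 90% throughout, report at least 120 days without extrapolating.

Cysteamine is lost mainly by oxidation to cystamine, and removing air and freezing should both slow this considerably. Half an hour of thawing in a sealed container should cost little, and patients will need to thaw their doses too. Keep that interval consistent, mix thoroughly because freezing redistributes solutes, and assay about three containers per batch promptly after opening. The method should separate cysteamine from cystamine without a reducing step, so that falling drug alongside rising cystamine identifies oxidation. Record pH, osmolality and appearance as well. Your result will establish chemical shelf life in these containers, while the dispensing date must also meet sterility requirements.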